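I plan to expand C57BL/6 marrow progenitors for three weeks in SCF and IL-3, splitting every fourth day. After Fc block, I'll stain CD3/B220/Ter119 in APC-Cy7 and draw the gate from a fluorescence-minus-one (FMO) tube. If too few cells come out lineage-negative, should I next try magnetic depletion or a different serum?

Before either, consider that your stain and control differ in two ways at once: target recognition and the sheer presence of reagent. Such comparisons assign both effects to the one you intended. Bacterial geneticists can credit a sugar-induced gene with rescuing a mutant when the sugar itself did it, in galactose's case probably by bypassing the metabolic block.

Here the antibody protein comes along with its specificity, as the sugar comes with gene expression. You could undercount negative cells and spend weeks removing contaminants that aren't there.

Three-week cultures accumulate mast cells, whose nonspecific antibody binding gives a broad, dim population beyond the FMO gate. Fc block may not stop it, but heparin suppresses it. Add heparin alongside the block in every tube, choosing the lowest dose that brings isotype staining near the FMO without dimming true positives in fresh marrow. Then regate on the full panel with lineage antibodies replaced by isotype controls at the same concentrations, also in APC-Cy7.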